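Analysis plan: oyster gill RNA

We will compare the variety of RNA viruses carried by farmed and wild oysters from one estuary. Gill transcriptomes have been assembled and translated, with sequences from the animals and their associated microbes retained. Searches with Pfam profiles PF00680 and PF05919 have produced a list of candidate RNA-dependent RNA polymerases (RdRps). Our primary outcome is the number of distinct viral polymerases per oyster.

Because these profiles' source alignments have included reverse transcriptase (RT) relatives, even strong matches may be nonviral, and tightening the E-value cannot be trusted to help. We will build a tree from each alignment, identify RdRp and RT groups through characterized members, and, where both occur, train one profile per group. A candidate will advance to further validation only if its RdRp bit score minus its RT bit score is positive. Known RdRps and RTs excluded from training will define near ties, which we will report as unresolved.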